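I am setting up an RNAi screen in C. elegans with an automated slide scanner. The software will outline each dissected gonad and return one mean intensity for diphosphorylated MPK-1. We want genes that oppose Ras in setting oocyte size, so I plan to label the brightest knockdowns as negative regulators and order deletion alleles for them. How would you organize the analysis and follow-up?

Use brightness to nominate genes, and assign their direction afterward. Your rule would misclassify an rskn-1 deletion, which adds loop staining but relieves the small oocytes of activated Ras at 25 °C and makes weak mpk-1 oocytes larger at 20 °C. If that comes from one protein both feeding back on MPK-1 and promoting its output, other feedback genes among your hits could mislead you too.

Have the software report four zones: early pachytene, midpachytene, loop and proximal oocytes. Flag hits with one bright zone and normal oocytes. Restain candidates together with distinguishably labeled wild type on a single slide. Don't set thresholds with lip-1, whose loss looks activating in some hands and the reverse in others.

Spend most of your effort crossing each deletion into let-60(ga89ts) and mpk-1(ga111ts). Compare oocyte size with the single mutants both at 20 °C and after 24 hours at 25 °C from mid-L4, since one temperature can hide an interaction.

Label the scanner's list "increased staining," and let those crosses determine which genes you call negative regulators.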